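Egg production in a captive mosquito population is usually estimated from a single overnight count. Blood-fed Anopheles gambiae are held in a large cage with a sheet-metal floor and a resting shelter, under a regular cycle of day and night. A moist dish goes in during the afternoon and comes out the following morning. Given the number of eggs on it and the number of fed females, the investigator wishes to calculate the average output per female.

Keep a faint light directed at the dish throughout the night, and put the dish close to the shelter. The reason follows from what the count contains.

Suppose N females lay an average of m eggs, of which D land on the dish and F on the floor. Then Nm = D + F. Defining the capture fraction as c = D / (D + F) gives

D / N = c × m.

The usual estimate therefore approaches m only when c approaches one. Darkness does not ensure this. A 16 cm dish occupies about 0.02 m², well under one percent of a typical walk-in floor, and females often lay on the surrounding metal, probably because it looks like water. From D alone, low capture is indistinguishable from low fecundity.

Raising c calls for a cue that belongs to the dish alone. General twilight illuminates the floor too, whereas a directed lamp marks the target.

No best brightness has been established. Estimate F by scaling up counts from previously cleaned floor patches, alternate settings that include no lamp, and retain the dimmest that keeps c high.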